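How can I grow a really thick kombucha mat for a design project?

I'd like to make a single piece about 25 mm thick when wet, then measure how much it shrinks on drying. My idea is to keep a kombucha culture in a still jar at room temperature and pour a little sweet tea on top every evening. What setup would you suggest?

Start by fixing stainless steel mesh with 1 mm holes at the tea's surface, before a mat develops. Once one forms, add 0.1 mL per square centimetre daily.

In pure Komagataeibacter xylinus cultures on Hestrin-Schramm medium at 28 °C, even that millimetre of feed submerges unsupported mats, leaving loose layers. Fixed mesh yields one slab. Holes of 2 mm lose more at harvest, and 0.18 mm holes give no attachment.

The method is unproven for kombucha, so slice a mat after a fortnight. If its layers don't slide apart, grow your full piece the same way.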